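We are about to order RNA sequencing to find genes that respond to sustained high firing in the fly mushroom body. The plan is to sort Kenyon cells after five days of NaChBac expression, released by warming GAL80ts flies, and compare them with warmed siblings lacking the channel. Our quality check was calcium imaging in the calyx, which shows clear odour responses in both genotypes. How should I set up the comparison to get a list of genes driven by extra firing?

Your gene list depends on whether these cells really fire more, and calyx imaging cannot establish that. After days of NaChBac, Kenyon cell dendrites can give ordinary calcium responses while spikes are almost gone. You could end up sequencing the response to silencing.

Hold the order and record in vivo from around ten somata per genotype on day five. Starting near −60 mV, give one-second injections from −40 to +100 pA in 10 pA increments, making sure the siblings fire. Compare counts of brief, narrow spikes at each current, leaving out plateaus over 100 ms, and check that input resistance is similar. Warm the flies exactly as planned, because direct evidence of lost spiking after adult induction is limited to auxin. Without a rig, compare odour-evoked ΔF/F averaged across all cell bodies, non-responders included.

If firing is increased, sequence independent pools of flies, balance genotypes across sorting days, and fit expression against sorting day and genotype. If it is reduced, find and validate another activator first, since this contrast cannot reveal genes driven by extra spikes.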